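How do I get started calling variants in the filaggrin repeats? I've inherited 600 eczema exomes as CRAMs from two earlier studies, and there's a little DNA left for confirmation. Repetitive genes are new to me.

Start by checking coverage across FLG exon 3, separately for each study, since capture kits differ considerably there. It holds 10 to 12 nearly identical repeats of about 1 kb, but exomes can still recover many of the loss-of-function variants that matter in eczema.

Get the exact reference used for each set of CRAMs, and compare the alignment commands in their headers, since even similar pipelines may place repeat reads differently. If references differ, remap all reads to a common GRCh38 with one pipeline. If only aligners or settings differ, remap a subset first, and do the rest if FLG calls change. Run mosdepth at mapping quality thresholds of 0 and 20. Depth that vanishes at 20 means ambiguous mapping, while low depth in both means poor capture. Treat positions below about 20 usable reads as uncertain.

Call jointly with GATK HaplotypeCaller, annotate with VEP, and inspect every stop and frameshift in IGV, including filtered calls, because misplaced reads can skew allele balance. Genotype R501X, 2282del4, R2447X and S3247X explicitly. In European eczema cohorts, roughly 15 to 40% carry one, depending on severity, so far fewer suggests missed calls. Other ancestries have different variants, so search the whole gene, and include study and ancestry in any association model.

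Save the DNA for novel or doubtful calls and a few positive controls, using published repeat-specific primers and Sanger sequencing, optimized on spare DNA first. For persistent gaps or repeat number, which exomes measure poorly, use long-range PCR with long-read sequencing.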